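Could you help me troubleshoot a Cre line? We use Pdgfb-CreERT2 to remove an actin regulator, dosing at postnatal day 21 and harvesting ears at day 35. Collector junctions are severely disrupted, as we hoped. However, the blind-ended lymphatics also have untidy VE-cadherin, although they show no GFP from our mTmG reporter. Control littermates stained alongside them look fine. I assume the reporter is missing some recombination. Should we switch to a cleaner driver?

Keep the driver for now, because accurate targeting can produce this pattern. When collectors are badly damaged, the capillaries feeding them can lose their orderly buttons within two weeks while retaining the gene. No injury or inflammatory stimulus has to be added. A cleaner collector driver could give you the same result.

First, check for the target protein or transcript in the abnormal capillaries, since a reporter is only a proxy for deletion. Identify those vessels by their blind ends and position, as mutant collectors can acquire LYVE1.

Next, quantify button length, spacing and orientation for each mouse against capillaries from tamoxifen-treated control littermates. Other GFP-negative vessels in the mutants are an unsafe reference.

Finally, harvest at several earlier times and assess drainage with an intradermal tracer. Retained capillary expression, collector damage that appears first, and poor drainage would together support a secondary effect. These checks matter because the evidence for this effect comes from images of juvenile ear skin, and reduced flow is only a plausible explanation.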